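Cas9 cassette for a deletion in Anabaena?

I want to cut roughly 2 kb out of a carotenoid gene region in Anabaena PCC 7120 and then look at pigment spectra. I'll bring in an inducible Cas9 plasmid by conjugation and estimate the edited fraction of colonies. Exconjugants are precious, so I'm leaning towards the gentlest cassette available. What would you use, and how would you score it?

Gentle can be too weak. In Synechocystis PCC 6803, Cas9 carrying a degradation tag makes easy edits but can fail at deletions your size, probably for lack of enzyme after induction. The versatile, though imperfect, choice there is untagged Cas9 behind Ptrc, its intact leader and riboswitch B. That isn't established for Anabaena, so treat it as a trial. Select uninduced, move fresh colonies to 0.25 mM theophylline, and PCR green survivors 10–14 days later. Killing won't tell you whether it worked, so keep the cassette if the wild-type allele disappears.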